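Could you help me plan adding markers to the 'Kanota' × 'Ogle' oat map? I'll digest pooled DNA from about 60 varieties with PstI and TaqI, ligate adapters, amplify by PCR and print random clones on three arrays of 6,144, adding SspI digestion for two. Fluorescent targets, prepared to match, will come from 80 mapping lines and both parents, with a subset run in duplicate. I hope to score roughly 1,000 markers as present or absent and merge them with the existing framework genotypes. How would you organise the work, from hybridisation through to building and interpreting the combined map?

Hybridise each target to its matching array in randomised batches, normalise to a vector reference, and keep clearly bimodal clones with high call rates and concordant duplicates. Check parental calls and roughly 1:1 segregation, verify line identities, and bin cosegregating markers. Assign bins to framework groups at a stringent LOD, order them, and recheck apparent double crossovers.

This should give a much denser, usable map. PstI favours hypomethylated regions, so expect some clustering, but those regions occur along all chromosomes, and your framework retains its coverage and reveals any gaps. With 80 lines, treat order within a few centimorgans as unresolved, and interpret joined groups allowing for this cross's known translocation.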